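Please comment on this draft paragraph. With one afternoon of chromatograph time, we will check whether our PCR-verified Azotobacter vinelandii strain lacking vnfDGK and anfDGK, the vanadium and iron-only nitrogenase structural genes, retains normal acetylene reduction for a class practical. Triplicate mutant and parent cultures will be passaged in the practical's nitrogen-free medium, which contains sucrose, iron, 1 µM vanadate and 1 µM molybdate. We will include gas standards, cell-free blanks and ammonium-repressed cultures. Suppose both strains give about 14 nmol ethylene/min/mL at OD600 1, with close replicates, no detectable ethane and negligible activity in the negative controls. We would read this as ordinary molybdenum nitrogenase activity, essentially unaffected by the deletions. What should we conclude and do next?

Your reading depends on which enzyme the cells contain when they reach the assay vial. They are passaged with both vanadate and molybdate, so the parent could in principle use an enzyme that the mutant lacks. However, it is established Azotobacter physiology that micromolar molybdate represses both alternative nitrogenases, even when vanadium is present.

Could growth exhaust the molybdenum and lift that repression? The medium supplies 1 nmol per mL. Taking a typical activity of about 2,000 nmol per minute per mg of molybdenum-iron protein, your rate needs roughly 7 µg of active protein per mL, holding about 0.06 nmol of molybdenum. Even several times that much enzyme leaves a surplus, and each passage renews the supply. Passaging also dilutes any fixed nitrogen carried over from the starter culture.

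Once sealed in a vial, these fast-respiring cells consume oxygen, so a shared limit on energy supply could conceal a small difference in enzyme capacity. But assuming a few tenths of a milligram of cell protein per mL, your rate is several tens of nmol per minute per mg, which is ordinary for healthy cultures. That argues against two badly limited cultures merely looking alike, and whole-cell performance is what the class needs anyway.

The gas then goes to the chromatograph, carrying any ethylene that contaminated the acetylene. Your cell-free blanks exclude that as the source, while the ammonium-repressed cultures tie the signal to nitrogenase. The alternative enzymes characteristically make some ethane from acetylene. Its absence would be modest evidence alone, because a small peak can be missed, but the mutant lacks the structural genes for both and still matches its parent. The experiment says nothing about behaviour without molybdenum, and your paragraph makes no such claim.

I am confident that you can conclude that the strain retains ordinary molybdenum nitrogenase activity, essentially unaffected by the deletions under the practical's conditions. Keep the paragraph, spend the afternoon as planned, and if the results are as described, use the strain for the class.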